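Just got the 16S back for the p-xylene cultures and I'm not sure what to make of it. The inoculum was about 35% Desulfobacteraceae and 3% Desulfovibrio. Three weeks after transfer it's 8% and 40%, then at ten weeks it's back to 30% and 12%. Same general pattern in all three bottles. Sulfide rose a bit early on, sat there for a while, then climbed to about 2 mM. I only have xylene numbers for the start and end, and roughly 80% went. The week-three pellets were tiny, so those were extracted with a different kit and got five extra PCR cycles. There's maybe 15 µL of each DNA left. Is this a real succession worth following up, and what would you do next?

It's probably a real shift, but my bet is that Desulfovibrio grew early on something other than xylene, and the Desulfobacteraceae then grew slowly on the xylene itself. The early sulfide rise and plateau fit that, independently of the sequencing. Likely donors are glovebox hydrogen, yeast extract or carryover from the inoculum. The Desulfobacteraceae needn't have declined at all, since a roughly fourfold increase in total cells would take them from 35% to 8%.

I wouldn't trust the size of the swing yet. The odd time point is also the one processed differently, and three bottles would share the same bias. The kit matters more than the extra cycles, and tiny pellets are vulnerable to cross-contamination, so check any extraction blanks.

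Spend the DNA on qPCR for total bacteria and both groups before resequencing. Dilute 5 µL tenfold, run 2 µL in duplicate, check inhibition with a further dilution, and convert to copies per mL of culture. Desulfovibrio rising early while Desulfobacteraceae hold steady and rise later would support my reading. Since qPCR inherits extraction bias, also put matched, week-three-sized pellets of current culture through both protocols, with blanks. If that reproduces the swing, it's largely method.

Then repeat the transfer in triplicate with and without xylene, plus sterile controls, flushing the headspaces with N2/CO2. Measure xylene and sulfide weekly, and collect cells at weeks 0, 1, 3, 6 and 10. Filter them onto 0.2 µm membranes to avoid losing tiny pellets, and extract everything together. Meanwhile, check your existing balance: complete oxidation gives 5.25 mol sulfide per mol xylene, so 2 mM needs about 0.4 mmol consumed per litre of medium, counting any in a carrier phase.

If Desulfovibrio blooms without xylene, or the bloom vanishes after flushing, it's a transfer effect and I'd leave it there. If its growth depends on xylene, you may have cross-feeding, which would be worth following up.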